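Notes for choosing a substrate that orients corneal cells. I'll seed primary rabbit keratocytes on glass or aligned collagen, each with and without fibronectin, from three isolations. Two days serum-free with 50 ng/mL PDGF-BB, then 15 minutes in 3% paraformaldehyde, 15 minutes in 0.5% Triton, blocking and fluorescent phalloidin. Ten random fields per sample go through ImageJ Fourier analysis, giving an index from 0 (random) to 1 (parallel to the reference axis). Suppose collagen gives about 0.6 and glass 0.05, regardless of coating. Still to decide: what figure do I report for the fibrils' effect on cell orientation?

I first need to be sure that the index describes the cells. Phalloidin marks filamentous actin rather than the membrane, so I could miss faint processes or give extra weight to bright bundles. But keratocytes in PDGF-BB are typically elongated, with cortical actin outlining the body and its long extensions, and any bundles tend to follow that same axis. To create a gap as large as 0.6 versus 0.05, the unstained parts would have to be extensive and point systematically in other directions on one substrate. That seems very unlikely. Fibronectin might alter the actin bundles, yet the index is the same with and without it, which is reassuring.

Could the Fourier analysis be reading something other than cells? The collagen is unlabelled, phalloidin does not bind it, and any autofluorescence should be faint beside stained actin. Image edges or uneven illumination can add directional signal, but they would affect glass too, and its value of 0.05 leaves little room for that. I do need the reference axis to follow the fibrils, although a small mounting error would only lower the collagen value slightly.

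I would therefore report that aligned collagen raises the orientation index by about 0.55, from 0.05 on glass to 0.6, with no evident effect of fibronectin. I would give both values and a confidence interval for the difference, calculated across the three isolations. I would avoid calling it a twelvefold increase, because a ratio to a baseline near zero is unstable, and 0.6 does not mean that 60% of cells are aligned. The figure is an actin-based measure of alignment after two days in serum-free medium with 50 ng/mL PDGF-BB, and for those conditions aligned collagen is the substrate to choose.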